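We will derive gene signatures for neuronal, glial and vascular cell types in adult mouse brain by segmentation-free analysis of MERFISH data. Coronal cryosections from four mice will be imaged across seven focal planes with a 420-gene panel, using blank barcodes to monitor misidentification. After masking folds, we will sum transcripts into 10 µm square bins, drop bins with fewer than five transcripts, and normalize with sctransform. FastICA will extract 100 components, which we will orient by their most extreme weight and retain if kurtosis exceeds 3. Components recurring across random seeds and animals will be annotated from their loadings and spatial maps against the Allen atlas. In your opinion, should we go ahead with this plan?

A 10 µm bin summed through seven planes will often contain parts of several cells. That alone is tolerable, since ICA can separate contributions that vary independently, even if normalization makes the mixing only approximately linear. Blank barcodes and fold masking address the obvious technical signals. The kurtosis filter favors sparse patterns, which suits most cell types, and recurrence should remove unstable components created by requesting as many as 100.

If bins need not be pure, what does making them so small cost? ICA can join genes into a signature only when their counts rise and fall together. With 420 genes and a floor of five transcripts, a bin containing a sliver of an astrocyte may show one of its markers and zeros for the rest. Individual abundant genes might then look like independent sources. Such components would be sharply peaked and reproducible, so both of your filters would keep them.

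Larger bins would collect more counts but might blur scattered cells into regional patterns, and reasoning does not say where the balance lies. That part rests on experimental findings, so far in little tissue. With a few hundred genes in mouse brain, roughly half the components at 10 µm can describe three genes or fewer. Around 40 µm, single-gene components are severalfold rarer, while glial and endothelial signatures still separate from anatomical regions.

I would change the width to 40 µm and keep the rest of the pipeline. Before annotating, count the genes in each component with standardized loadings of magnitude 3 or more, and accept a cell-type signature only when several coherent markers contribute.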